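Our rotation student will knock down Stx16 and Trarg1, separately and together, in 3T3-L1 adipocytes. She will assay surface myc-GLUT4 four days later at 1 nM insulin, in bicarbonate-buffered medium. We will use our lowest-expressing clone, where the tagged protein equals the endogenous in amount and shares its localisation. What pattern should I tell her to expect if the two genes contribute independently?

Your prediction concerns the cell's own machinery, but the observation will come from an added molecule chosen for looking natural. Likeness in undisturbed cells says little about likeness once components are removed, so effects can be real and go unrecorded. She might see three nearly flat bars and decide that neither gene matters, or see only the double knockdown move and wrongly infer redundancy.

For endogenous GLUT4, independence would predict that the fractional responses roughly multiply. Don't promise that for myc. Tagged GLUT4 can largely miss knockdown effects even with native-like expression, localisation and inhibitor sensitivity. This finding is confined to one construct and is unexplained. Your clone still doubles total GLUT4, although that isn't known to be the cause.

Have her run parental cells alongside, staining live and cold with LM048 before fixation. Extend the single knockdowns to about ten regulators, confirm equal depletion, and co-stain transferrin receptor in both lines as a control. Trust the clone only if its normalised responses follow the parental ones with a slope near one and little excess scatter. Until then, judge every negative by the parental cells.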